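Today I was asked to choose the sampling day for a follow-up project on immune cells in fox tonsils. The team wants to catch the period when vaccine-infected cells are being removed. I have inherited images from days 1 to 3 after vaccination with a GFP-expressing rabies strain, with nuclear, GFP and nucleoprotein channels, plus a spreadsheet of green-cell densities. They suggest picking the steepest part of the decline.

I need a nucleoprotein-based curve before choosing. GFP matches nucleoprotein on day 1, but afterward some heavily stained cells aren't green, so this spreadsheet could have us scheduling around reporter loss. I'll relocate foci by nucleoprotein, count every nucleated cell with cytoplasmic staining above control background, and divide by total surveyed volume. GFP gets a separate column. The discrepancy is poorly documented, so I'll calculate it for each day. If the recounted density stays level, I'll tell the team that these images identify no period of net removal.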